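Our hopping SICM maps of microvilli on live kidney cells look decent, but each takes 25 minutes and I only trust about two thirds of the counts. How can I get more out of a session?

I'd trade each big map for several small, fast ones. Microvilli move and turn over within minutes, so motion during the scan is probably spoiling your counts. Take a coarse survey, then scan 4 × 4 µm patches at 64 × 64 pixels, aiming for two to three minutes each. A few patches on many cells also give better statistics.

Hop height is usually the next saving. Choose flat apical areas away from junctions, and reduce the hop to about 1.5 times the tallest local feature, often 1 to 2 µm. Use adaptive hopping if you have it, then raise the approach speed until overshoot appears and back off by a third.

To find what limits the counts, scan one patch twice in succession. If features move or change, go faster. If they streak along the scan direction, the pipette is pushing them, so raise the hop, slow the approach and use a setpoint near 0.3 to 0.5%. If the same clumps remain unresolved, try a 50 to 70 nm opening with finer pixels.

Count with fixed height and separation thresholds, blind to condition, and report ridges or clumps separately, since discarding crowded maps biases density downwards. If you only need density, fixing in 2.5% glutaraldehyde and scanning in PBS removes the motion, at the cost of slight shrinkage.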